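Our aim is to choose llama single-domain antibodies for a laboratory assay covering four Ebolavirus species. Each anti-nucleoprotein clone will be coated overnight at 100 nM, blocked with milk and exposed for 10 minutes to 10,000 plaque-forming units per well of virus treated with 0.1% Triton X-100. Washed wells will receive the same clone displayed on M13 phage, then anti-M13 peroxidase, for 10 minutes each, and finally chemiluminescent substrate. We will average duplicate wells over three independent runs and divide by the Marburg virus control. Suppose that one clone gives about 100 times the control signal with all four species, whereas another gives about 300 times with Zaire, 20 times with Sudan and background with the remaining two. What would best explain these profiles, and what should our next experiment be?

Using one clone for both capture and detection would fail with a monomeric antigen, but Triton releases nucleoprotein as polymers carrying many copies of each epitope, so the sandwich can form. Equal plaque-forming units need not contain equal nucleoprotein, yet the first clone's even response shows that all four preparations supply ample antigen. We will therefore read its profile as recognition of a conserved epitope. The second clone most likely binds a variable epitope, well in Zaire, weakly in Sudan and undetectably in the others. We will take the first clone forward and titrate each virus, alongside Marburg controls, to establish its detection limit for each species.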